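Can throwing out poor data change what a test measures? I've been reading that it can. When predicted ancient animal ranges are checked against fossils, sparsely documented sites may cluster in supposedly unsuitable country. Excluding them strips out easy correct absences. A filter correlated with the outcome reshapes the evidence.

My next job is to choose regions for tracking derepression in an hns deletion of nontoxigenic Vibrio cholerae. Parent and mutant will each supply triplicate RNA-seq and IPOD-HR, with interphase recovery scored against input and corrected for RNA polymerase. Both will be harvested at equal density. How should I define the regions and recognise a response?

Extraction is my filter, physical this time, and it will hide any bound DNA that it retains badly. Such regions would be my excluded fossil sites. By following only peaks that shrink, I could overlook the real targets and decide that H-NS does little.

In this organism, AT-rich acquired regions overlapping H-NS binding often run negative, probably owing to partitioning, while positive domains are GC-richer and more metabolic. I'll define domains of both signs in the parent, insisting that negative ones precede polymerase subtraction. Within those fixed boundaries, losing a protein that causes depletion should raise the score. My main test will be increased polymerase and transcripts, domain by domain, since only some may respond.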